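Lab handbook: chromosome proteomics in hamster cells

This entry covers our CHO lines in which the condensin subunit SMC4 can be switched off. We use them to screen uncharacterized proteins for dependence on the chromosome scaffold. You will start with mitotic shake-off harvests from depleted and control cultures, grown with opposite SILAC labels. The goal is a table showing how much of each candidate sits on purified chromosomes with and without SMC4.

SILAC ratios reflect both what chromosomes carry and how many survive purification. Without condensin, about half may be lost relative to controls, even in a shared tube.

1. Purify each population separately, because equal cell numbers cannot guarantee equal recovery.
2. Assay DNA with PicoGreen before adding SDS, which interferes. Compare yields per mitotic cell, since the evidence for fragility is indirect and comes from chicken cells.
3. Mix equal DNA masses, so both labels contribute equal chromosome material.
4. Once histones look balanced, divide every ratio by H4's. Rescaling unmatched samples can make background look enriched.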